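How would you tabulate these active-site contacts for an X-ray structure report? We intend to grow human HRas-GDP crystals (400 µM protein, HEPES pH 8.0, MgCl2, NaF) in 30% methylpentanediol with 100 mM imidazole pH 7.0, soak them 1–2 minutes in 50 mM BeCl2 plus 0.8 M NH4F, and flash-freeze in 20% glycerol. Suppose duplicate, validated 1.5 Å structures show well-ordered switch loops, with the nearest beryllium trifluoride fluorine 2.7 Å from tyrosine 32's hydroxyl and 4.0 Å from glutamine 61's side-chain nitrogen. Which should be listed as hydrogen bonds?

List the Tyr32 contact as a hydrogen bond, and record the Gln61 distance as a neighbouring contact outside hydrogen-bonding range.

| Protein atom | Ligand atom | Distance (Å) | Assignment |
|---|---|---|---|
| Tyr32 OH | Nearest BeF₃⁻ fluorine | 2.7 | Hydrogen bond |
| Gln61 NE2 | Nearest BeF₃⁻ fluorine | 4.0 | No direct hydrogen bond |

Hydrogen bonds from oxygen or nitrogen to these fluorines typically span about 2.6–3.2 Å between the non-hydrogen atoms, with 3.5 Å a common generous cutoff. The tyrosine hydroxyl is a good donor and sits comfortably within that range, whereas the glutamine nitrogen is well beyond it.

Could coordinate error change either assignment? Gln61 would have to be at least 0.5 Å closer even to reach the cutoff. For well-ordered atoms in a validated 1.5 Å structure, the uncertainty in a distance is roughly 0.1 Å, and your duplicate structures agree, so both assignments are secure.

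In the final table, use the fluorine atom names from the deposited coordinates and give the distance from each structure. Add a footnote stating your cutoff and that hydrogen bonds were inferred from non-hydrogen atom positions. The accompanying text could read: "The Tyr32 hydroxyl donates a hydrogen bond to a BeF₃⁻ fluorine (2.7 Å), whereas Gln61 NE2 lies 4.0 Å from the nearest fluorine and forms no direct hydrogen bond with it."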